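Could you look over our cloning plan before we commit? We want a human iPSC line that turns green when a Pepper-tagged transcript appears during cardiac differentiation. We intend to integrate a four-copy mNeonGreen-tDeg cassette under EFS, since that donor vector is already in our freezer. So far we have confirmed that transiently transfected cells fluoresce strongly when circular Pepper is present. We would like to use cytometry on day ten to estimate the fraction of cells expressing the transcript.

Please compare promoters before making the final line. Strong fluorescence with Pepper does not show that the reporter switches. If production exceeds degradation, cells lacking your transcript will glow too and could be counted as positive.

1. Prepare UbC and miniCMV donors alongside EFS. In transient HEK293T experiments, even EFS can be too strong, apparently overwhelming degradation. Plan on only a doubling over a bright control there, versus about tenfold for UbC and sixfold for the weaker miniCMV.

2. Make integrated pools with each. The evidence for that ranking is sparse, and integration, cell type and your late readout could all change it.

3. On day ten, measure each pool with and without circular Pepper, with aptamer levels matched across promoters.

4. Divide mean fluorescence with Pepper by that without, declaring any autofluorescence subtraction. Select the largest ratio with nearly dark negatives and readable positives.

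5. Confirm that tDeg removes about nine tenths of the signal of a promoter-matched untagged reporter, and that MG132 recovers part of it.

If the selected construct is too faint, try a brighter twelve-unit split-GFP design before strengthening the promoter.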